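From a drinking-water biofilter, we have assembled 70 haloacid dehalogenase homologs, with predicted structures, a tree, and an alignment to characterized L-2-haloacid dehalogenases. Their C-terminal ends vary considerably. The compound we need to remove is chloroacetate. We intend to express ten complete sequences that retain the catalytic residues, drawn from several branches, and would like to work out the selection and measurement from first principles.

A hasty list of the ten best database matches could contain fragments, near-duplicates, or phosphatases that share the fold. The proposed selection avoids these errors, for reasons that follow from how the sequences arose.

These enzymes use an aspartate to displace halide, then hydrolyze the resulting ester. Natural selection preserves that aspartate and the residues that bind substrate and assist hydrolysis, while many other positions drift. Overall similarity plus intact catalytic residues is therefore good evidence of the family's ordinary reaction.

That inference breaks down when the goal is defluorination. Only some members cleave carbon–fluorine bonds, and the ability depends partly on residues beyond the active site, so pocket shape and clade are poor guides and a full-length classifier is worth training. Here the substrate is chloroacetate. Dechlorination is the ordinary reaction, shared by defluorinators and nondefluorinators, and the variable tails give no reason to change the plan.

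1. Retain complete genes, since catalysis requires an intact fold.
2. Keep those that group with characterized dehalogenases and conserve their catalytic and substrate-binding residues.
3. Choose ten across the remaining branches, since close relatives tend to supply redundant information.
4. Express and purify them, exchanging into chloride-free buffer to lower the background.
5. Incubate each with chloroacetate, alongside a known dehalogenase and an enzyme-free blank, and follow chloride by ion chromatography.
6. Fit the early, linear part of each time course. Each molecule hydrolyzed yields one chloride, so specific activity equals (sample slope − blank slope) × reaction volume ÷ enzyme mass. Slopes in mM per minute, volume in mL and mass in mg give µmol per minute per mg.
7. Retest the fastest enzymes at the biofilter's temperature, pH and chloroacetate concentration, and choose those that remain effective there.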